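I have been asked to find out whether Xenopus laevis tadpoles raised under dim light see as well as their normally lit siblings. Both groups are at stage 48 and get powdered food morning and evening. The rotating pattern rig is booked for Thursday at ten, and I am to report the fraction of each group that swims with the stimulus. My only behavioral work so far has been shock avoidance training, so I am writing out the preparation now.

Most people would feed first, as I do before and during avoidance training. But sated tadpoles often stop swimming, and I cannot assign a direction to a stationary animal. Calling those failures would understate vision, while omitting them would cost me sample size.

So both groups will finish eating by ten on Wednesday, go into clean medium, and get nothing more until Thursday's test ends. That 24-hour gap is a working rule whose best length is unknown. I will try it on spare siblings first, checking that they stay healthy and most swim.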